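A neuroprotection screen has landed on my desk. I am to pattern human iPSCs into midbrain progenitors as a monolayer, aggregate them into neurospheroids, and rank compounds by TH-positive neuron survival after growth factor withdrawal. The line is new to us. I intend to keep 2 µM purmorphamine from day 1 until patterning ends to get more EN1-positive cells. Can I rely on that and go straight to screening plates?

Yes, it is the right default, and the effect on EN1 is real in at least one human line. Compared with earlier withdrawal, continued purmorphamine gives a much larger EN1-positive fraction on day 13. FOXA2, LMX1A and OTX2 are just as high either way, so widespread FOXA2 would be no reason to stop.

I still can't skip staining. The benefit has not been established across lines, and even in the responsive line about half the cells lack EN1 on day 13. Nor has longer exposure been shown to increase mature neuron yield, which my screen depends on.

Reaching roughly 90% EN1/LMX1A co-expression takes the whole schedule, which works in an embryonic line and derivatives of one patient line. Alongside dual SMAD inhibition, that means purmorphamine plus 100 ng/mL SHH (C25II) on days 1 to 16, and 100 ng/mL FGF8b from day 9. CHIR99021 starts at 0.8 µM on day 0 and rises to 7 µM for days 11 to 16, in Neurobasal/B27 without serum replacement.

I'll pilot that schedule, count EN1/LMX1A double-positive cells before aggregation, and measure spheroid TH yield before ordering the library.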